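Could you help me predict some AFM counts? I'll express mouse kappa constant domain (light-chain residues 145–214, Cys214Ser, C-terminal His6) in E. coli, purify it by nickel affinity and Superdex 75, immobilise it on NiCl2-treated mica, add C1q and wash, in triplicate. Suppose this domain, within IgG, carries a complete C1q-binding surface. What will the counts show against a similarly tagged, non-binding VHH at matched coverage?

Suppose the experiment ends with equal C1q counts on both surfaces, despite a clean gel band, matched coverage and consistent triplicates. The VHH establishes the background from tag, nickel and mica, but none of these checks shows that the kappa protein presents the surface it has in IgG. That requires the native fold.

The mutation and tag are unlikely to disturb it. Cys214 normally bonds to the heavy chain, so replacing it simply removes a spare thiol, and the tag extends from the domain's end. Bacterial expression is also workable for a complete constant domain, provided its internal disulfide can form.

The construct boundaries are the real difficulty. The kappa constant domain spans approximately residues 108–214, so starting at 145 removes about a third of it. The missing stretch contains the A and B strands of the β-sandwich, part of the hydrophobic core, and Cys134, the disulfide partner of Cys194. The remaining 70 residues are very unlikely to form an immunoglobulin fold, even if they include every residue that contacts C1q. The fragment may be degraded or insoluble, and whatever is recovered will probably be disordered or aggregated. Superdex 75 could be falsely reassuring, since an expanded fragment or a Cys194-linked dimer can elute near the position of a folded domain.

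Exposed hydrophobic residues or aggregates might also retain some C1q nonspecifically. A well-folded VHH would not control for this, so even an excess of counts would not demonstrate the native site.

The likeliest result is therefore counts at or near the VHH background, a false negative despite the binding surface being present in IgG. The construct should be remade as residues 108–214, keeping Cys214Ser and the tag, and preferably expressed in the periplasm. Its Cys134–Cys194 disulfide and cooperative folding should be confirmed before counting.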